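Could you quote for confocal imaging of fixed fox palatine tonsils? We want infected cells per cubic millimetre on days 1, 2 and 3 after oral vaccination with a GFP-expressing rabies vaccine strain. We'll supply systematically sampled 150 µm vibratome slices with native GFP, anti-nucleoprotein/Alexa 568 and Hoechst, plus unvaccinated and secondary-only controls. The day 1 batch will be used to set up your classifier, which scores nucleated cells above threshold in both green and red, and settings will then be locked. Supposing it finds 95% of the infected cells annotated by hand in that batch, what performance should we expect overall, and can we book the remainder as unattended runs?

GFP marks infection, but it is also a small soluble protein that stays in a cell only while the membrane is intact. Nucleoprotein is bound into nucleocapsids and inclusions, which can persist after damage. Will the two still coincide on day 3? As the tonsil responds and clears the vaccine, injured cells may lose green while remaining red, and a rule requiring both would reject them. Day 1 tissue may contain few such cells.

Fixation dims native GFP and adds autofluorescence, while vibratome cutting opens cells at the slice faces. With consistent processing, these effects should be similar across days. The unvaccinated and secondary-only controls cover ordinary background and nonspecific secondary binding. They cannot represent phagocytes recruited after vaccination, which may be autofluorescent or carry ingested viral material.

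What happens to the antibody on its way through 150 µm? Binding consumes it. Sparse early infection may stain throughout, whereas later antigen-rich foci may trap it near the surfaces, leaving green cells without red in the centre. Hand annotation that also demanded both colours would miss the same cells.

Hoechst stains every nucleus in this crowded tissue, so assigning signal to one isolated infected cell is easier than dividing a cluster among its neighbours. Accumulating viral protein could make later cells easier to detect, but it could also saturate settings chosen on day 1 and merge them.

These are risks, and their net direction is unknown. They all vary with time after vaccination, though, so they could reshape the very time course you want. The 95% describes sensitivity in the setup batch, says nothing about false positives, and supports no overall figure.

We should quote for day 1 setup plus an attended pilot on a few day 2 and day 3 slices, annotated through their full depth with single-colour cells included. If misses and false calls are comparable across days and depths, we will lock the settings and book the rest unattended. Otherwise, we will correct the staining, acquisition or scoring rule for all three days before releasing those bookings.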